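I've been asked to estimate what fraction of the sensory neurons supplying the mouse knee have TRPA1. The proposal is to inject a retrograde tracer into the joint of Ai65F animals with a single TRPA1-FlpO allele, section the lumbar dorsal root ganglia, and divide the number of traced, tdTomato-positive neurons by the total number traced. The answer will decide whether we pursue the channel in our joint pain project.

A reporter can be right about the cells it marks while missing most of the cells it ought to mark. This cross does exactly that in dorsal root ganglia. Red neurons usually respond to the TRPA1 agonist allyl isothiocyanate, yet most responders stay dark, even though coverage in intact vagal ganglia is almost complete. My fraction could therefore come out several times too low and end the project for no good reason.

I don't know the coverage in knee afferents specifically, so I won't borrow a correction factor. I need a readout that doesn't depend on Flp. I'll run Trpa1 in situ hybridization with a compatible tracer and score every traced neuron for both transcript and tdTomato. Including the dark neurons is essential, because checking only red ones would give me false reassurance.

If many transcript-positive cells are dark, swapping to FLTG is unattractive, since that reporter is sparse in these ganglia too. Two driver copies might help, but that remains to be shown, and I'd have to validate again.

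I'll base our decision on transcript-positive traced neurons divided by all traced neurons.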